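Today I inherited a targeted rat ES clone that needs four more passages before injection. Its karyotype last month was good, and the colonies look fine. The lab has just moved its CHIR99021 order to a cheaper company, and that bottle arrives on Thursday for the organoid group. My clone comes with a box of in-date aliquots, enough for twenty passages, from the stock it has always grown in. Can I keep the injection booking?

I will grow the clone in its own aliquots and keep the booking. The time to worry is when rat ES cells move to another supplier's CHIR99021, which can double aneuploidy in about three passages without visibly affecting growth. That calls for karyotyping split cultures before switching. My box covers all four passages with plenty to spare, so these cells will never meet the new product, and I have nothing to compare. I will expand normally, note the supplier and lot, and get the routine karyotype before injection.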